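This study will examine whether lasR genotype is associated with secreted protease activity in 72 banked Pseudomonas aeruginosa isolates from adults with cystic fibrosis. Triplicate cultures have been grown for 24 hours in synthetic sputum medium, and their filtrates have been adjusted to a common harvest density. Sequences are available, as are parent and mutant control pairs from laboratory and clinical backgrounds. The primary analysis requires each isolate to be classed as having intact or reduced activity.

Classification will rest on skim milk clearing and Elastin-Congo Red digestion, each calibrated against diluted wild-type filtrate. An analyst blind to isolate genotype will set thresholds between proficient and deficient controls. Isolates above both will be intact, and those below both will be reduced. Borderline or split results will be repeated, with persistent splits reported by substrate. Hide powder azure will not inform the call, because deficient clinical isolates can read normally on it even when reference controls separate. Since supporting evidence is limited, we will confirm both chosen assays on our clinical pairs.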